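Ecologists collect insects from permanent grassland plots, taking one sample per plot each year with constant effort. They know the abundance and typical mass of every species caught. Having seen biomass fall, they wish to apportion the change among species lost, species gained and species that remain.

Question 1. Why not estimate noise by reshuffling individuals between years?

Answer. With yearly totals retained, general decline survives the shuffle and gets subtracted as noise.

Question 2. What should they do instead?

Answer. They should randomly halve each sample's individuals and partition the difference between halves. That provides the zero-year point against which between-year partitions of the same halves are judged.

Question 3. Can halves stand in for field replicates?

Answer. They may in small plots, but evidence is slight. Clumping can make halves too alike, so compare them with real replicates where available.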